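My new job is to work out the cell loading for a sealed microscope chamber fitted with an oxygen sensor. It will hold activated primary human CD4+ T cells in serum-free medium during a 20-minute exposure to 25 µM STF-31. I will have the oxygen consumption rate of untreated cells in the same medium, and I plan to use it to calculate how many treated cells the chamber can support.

Some glucose transporter inhibitors change oxygen consumption at doses well below those that stop glycolysis. In short, serum-free assays of these cells, WZB117 lowers it at 1 µM but needs 100 µM for a complete glycolytic block. That picture differs from lab to lab, so with WZB117 I would titrate against both pathways in our cells before assuming anything about respiration.

My compound, though, is STF-31, which spares respiration in exactly this setting. The untreated rate is therefore the right planning figure. STF-31 also fails to inhibit glycolysis here at up to 100 µM, but I am only budgeting oxygen and will make no claim about glucose dependence.

The available oxygen is the chamber volume multiplied by the difference between the starting concentration and the lowest one we will accept. Dividing that by the product of the per-cell rate and the time spent sealed gives the maximum cell number. The sensor will show in the ordinary course of the run whether our cells behave as expected. I'll use the untreated rate and load below that maximum.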